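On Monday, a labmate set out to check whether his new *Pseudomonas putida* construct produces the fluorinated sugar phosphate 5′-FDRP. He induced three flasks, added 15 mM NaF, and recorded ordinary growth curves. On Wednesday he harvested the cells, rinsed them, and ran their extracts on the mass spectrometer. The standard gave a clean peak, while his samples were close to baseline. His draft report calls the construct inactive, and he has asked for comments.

The verdict is premature, because he never tested the medium, where most 5′-FDRP is likely to be. A phosphate group hinders passage through intact membranes, but fluoride can damage membranes without changing a growth curve. Leakage and export are both possible exits.

He should rerun the flasks and assay the supernatant and rinse alongside the cells, using submicromolar standards and spikes to measure recovery. Each amount is concentration times volume divided by recovery. Only their sum, compared with that from an empty-vector culture, can support a verdict on the construct.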